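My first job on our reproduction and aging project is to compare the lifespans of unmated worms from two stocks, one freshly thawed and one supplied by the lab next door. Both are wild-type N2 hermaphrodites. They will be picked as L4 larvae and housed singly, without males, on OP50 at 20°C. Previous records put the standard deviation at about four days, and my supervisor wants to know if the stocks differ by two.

I will size this with the ordinary calculation and a modest allowance for losses. At 80% power and two-sided 5% significance, 16 × (4/2)² gives 64 deaths per stock. Assuming that about nine in ten die of old age, I need 72 animals, which I will round to 75.

The word "unmated" made me pause. With spermless females such as fog-2, virgins can lose over half their number to vulval rupture, although hardly any dry on the wall. Even one day of mating trades nearly all that rupture for internal hatching in about half. For those animals I would count on keeping only 40–45%.

Mine are N2 hermaphrodites, however. They make sperm and ovulate normally, and with no males to extend reproduction, they will finish their broods early in life. Neither reason for heavy losses applies, so there is no need to double the cohort.

I will transfer them away from their progeny as usual and note the date and reason for each exclusion. Loss rates are inconsistent across labs, so that tally will tell me whether my allowance was adequate here.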